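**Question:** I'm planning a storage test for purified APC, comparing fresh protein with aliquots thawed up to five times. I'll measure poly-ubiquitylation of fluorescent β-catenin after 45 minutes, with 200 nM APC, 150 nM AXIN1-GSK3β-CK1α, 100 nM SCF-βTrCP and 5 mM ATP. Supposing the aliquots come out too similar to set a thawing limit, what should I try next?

**Best answer:** You would be grading a component by an outcome that needs little of it. Such outcomes stay high while the component deteriorates. Yeast splicing reporters do this: a mutant can make much less correctly spliced product and still grow, because growth takes so little.

Your equivalent of growth is the ubiquitin smear. With its kinases fully active, that much AXIN1 complex modifies plenty of β-catenin without any APC. A half-dead aliquot could therefore resemble a fresh one, and you would approve handling that damages it.

Try partially inhibiting GSK3. This is known to hit the no-APC reaction harder, so that good APC stimulates about sixfold. Put about 5 µM CHIR-99021 in every tube, including a no-APC reference, start with 5 mM ATP, and stop at 30 minutes. Measure the fraction of β-catenin poly-ubiquitylated, subtract the reference, and express each aliquot relative to fresh protein. The inhibitor competes with ATP, so retitrate if you change that concentration.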